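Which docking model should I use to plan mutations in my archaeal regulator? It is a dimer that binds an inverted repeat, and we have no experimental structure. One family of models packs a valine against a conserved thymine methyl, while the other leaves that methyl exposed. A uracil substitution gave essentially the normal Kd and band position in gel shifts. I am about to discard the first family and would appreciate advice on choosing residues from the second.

Test whether 5-methylcytosine binds better than cytosine at that position, with footprints alongside, before you discard either family. Your filter assumes that losing a recognized methyl must weaken binding. However, the protein may distort the uracil DNA and make up the loss elsewhere, and a local distortion need not move the band. You could be throwing out the right model.

1. Get T:A, U:A, C:G and 5-methyl-C:G versions of a duplex about 60 base pairs long. Keep one arm of the repeat native as your internal control.

2. Determine all four affinities in replicate. If the weaker complexes fall apart during electrophoresis, compete those duplexes against your labeled reference.

3. Work out RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)] with their errors. RT is 0.59 kcal/mol at 25 °C, so adjust it if you assay warmer.

4. Label one end of one strand, then treat the T, U and methylcytosine duplexes with DNase I, alone and with saturating regulator. Account for differences among the free lanes first. Any new difference with protein signals an altered complex. Confirm occupancy from protection of the native arm.

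Rescue with a normal footprint keeps the valine models in play and makes that valine a sensible first mutation. It does not prove contact, since methyls also affect DNA shape, which matters particularly near the repeat's center. An abnormal uracil footprint means you should drop that Kd as a docking restraint.

Favor the exposed models if both energies are within error of zero, binding is still specific and the footprints agree. If both cytosine duplexes lose specific binding, keep both families, because you may have removed other groups the protein needs.

This concern rests on very little evidence, and compensation is an interpretation. DNase I also misses some rearrangements and will not give you a geometry to model. Until you have checked, list the contact as unresolved.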